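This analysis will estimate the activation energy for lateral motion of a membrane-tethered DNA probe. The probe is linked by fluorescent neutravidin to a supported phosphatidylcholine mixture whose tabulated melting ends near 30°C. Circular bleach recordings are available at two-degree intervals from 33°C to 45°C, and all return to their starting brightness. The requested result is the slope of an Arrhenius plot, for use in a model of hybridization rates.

Fitting every temperature would assume that the membrane keeps one structure throughout. However, attached neutravidin can apparently sustain gel nanodomains several degrees beyond the tabulated range. These would slow the coolest measurements and inflate the activation energy, while leaving fluorescence smooth and recovery complete.

The fitting range will therefore be set chiefly by atomic force microscopy. At 33°C, fields 3 µm across will be recorded before protein addition and after an hour at the experimental loading. The coated sample will then be warmed stepwise and cooled to see whether any new features melt and reform.

A DOPC bilayer, matched for support, anchors and loading, will provide both a protein-cluster control and a fully fluid diffusion reference. For brief, uniform bleaches, D equals 0.224 times the squared radius divided by the half-time. An extra drop in the sample-to-reference ratio at the cool end will suggest obstruction.

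We will regress ln D on inverse absolute temperature only where domains are absent. The transition shift is inferred from a single lipid pair, so no fixed temperature correction will be applied.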